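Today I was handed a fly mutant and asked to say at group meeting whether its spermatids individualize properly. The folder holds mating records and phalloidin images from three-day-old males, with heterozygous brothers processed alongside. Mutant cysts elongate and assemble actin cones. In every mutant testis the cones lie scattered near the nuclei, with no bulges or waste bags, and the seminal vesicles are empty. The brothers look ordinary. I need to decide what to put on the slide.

Could these assays be misleading me? They mislead when a line seems healthy, because good cysts provide sperm while others fail behind orderly cones. I would need electron microscopy before calling such a line normal. Here, though, the cones scatter, no bulges form and no sperm reach the vesicles, so there is no apparent success to conceal anything. The usual reading holds. I will tally cones, bulges and waste bags per male against the brothers and report defective individualization, leaving open whether the gene acts directly or at an earlier stage.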